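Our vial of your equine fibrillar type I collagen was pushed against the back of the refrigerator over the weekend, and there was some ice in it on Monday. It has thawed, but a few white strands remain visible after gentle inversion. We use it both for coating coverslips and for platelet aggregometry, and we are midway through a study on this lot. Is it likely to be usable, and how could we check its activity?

I would replace it, requesting the same lot. Freezing clumps collagen fibrils, and persistent strands suggest irreversible damage that will make dosing and coating uneven. Do not sonicate or filter it, as this changes the material further.

If you need to test it:

1. Compare it with an unfrozen vial in platelet-rich plasma from two or three donors at 0.5, 1, 2 and 5 µg/mL, measuring lag time, slope and maximum aggregation. Low doses best reveal lost potency.
2. Check coating separately by comparing fibril distribution and platelet coverage under your usual conditions.

Use it only where results fall within your normal replicate variation. If the lot is unavailable, bridge to a new one using previously tested healthy donors. Store it at 2 to 8 °C, away from the refrigerator walls.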